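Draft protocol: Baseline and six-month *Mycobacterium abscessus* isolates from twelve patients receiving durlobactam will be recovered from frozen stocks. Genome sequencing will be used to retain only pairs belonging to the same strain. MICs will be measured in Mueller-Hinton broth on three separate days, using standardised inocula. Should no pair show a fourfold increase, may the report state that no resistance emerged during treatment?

Comments: Reinfection with a different strain would ordinarily cloud such a comparison, but the sequencing takes care of that.

The weak point is that a negative finding will be drawn from cells grown in just one way. Where resistance depends on the test environment, an unsuitable test returns the same negative every time, and its consistency is easily mistaken for proof.

Here all the measurements come from liquid medium. In laboratory strains of this species, PonA1 loss produces a more than sixteenfold rise in durlobactam MIC on agar, against twofold or none in 7H9 broth. The explanation is unknown. Mueller-Hinton broth has not been assessed for this, so it cannot be assumed to do better. You could declare all twelve patients free of resistance while some carry it.

An unchanged broth MIC cannot support the proposed statement. Amend the protocol to use agar dilution:

1. Fill 48-well plates with 7H10 containing twofold durlobactam dilutions from 1 to at least 128 mg/L, plus drug-free wells.
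2. Adjust each pair and the type strain to an OD600 of 0.05, and spot 15 µL per well.
3. Incubate for five days at 37 °C, having agreed how to score haze and isolated colonies. Expect about 8 mg/L for the type strain.
4. Report reduced susceptibility for any agar increase of at least fourfold that repeats independently, noting that this is a working threshold and not a clinical breakpoint.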